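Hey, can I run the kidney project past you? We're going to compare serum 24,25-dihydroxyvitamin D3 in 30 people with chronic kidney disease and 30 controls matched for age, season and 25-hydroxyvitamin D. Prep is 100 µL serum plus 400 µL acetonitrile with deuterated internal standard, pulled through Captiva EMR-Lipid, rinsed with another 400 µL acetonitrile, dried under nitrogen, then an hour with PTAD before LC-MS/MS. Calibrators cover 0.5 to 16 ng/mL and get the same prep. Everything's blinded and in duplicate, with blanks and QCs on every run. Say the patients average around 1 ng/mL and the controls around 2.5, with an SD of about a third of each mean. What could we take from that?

The step I'd think about is the lipid cleanup, since vitamin D metabolites are fairly greasy and might be lost on the cartridge. But EMR-Lipid mainly traps long, unbranched hydrocarbon chains, and a bulky secosteroid should pass through in about 80% acetonitrile, helped by your rinse. The internal standard goes in beforehand and the calibrators get the same prep, so modest losses would be corrected. They wouldn't produce a 2.5-fold gap between groups.

Your range works too. With a patient mean of 1 ng/mL and an SD of about 0.33, perhaps two patients would fall below the lowest calibrator. Report those as below the quantification limit and keep them in the analysis, where they'll barely move the comparison.

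The difference is 1.5 ng/mL, with a standard error of roughly 0.16 if we ignore the pairing. That gives a 95% confidence interval of about 1.2 to 1.8 ng/mL, so 30 per group is plenty. Because you've matched on 25-hydroxyvitamin D, a shortage of precursor doesn't explain it.

You could conclude that these patients have about 60% less circulating 24,25-dihydroxyvitamin D3 than controls of the same vitamin D status, and a correspondingly lower ratio of metabolite to precursor. That would be good evidence of altered vitamin D catabolism in chronic kidney disease, consistent with reduced CYP24A1-mediated 24-hydroxylation.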